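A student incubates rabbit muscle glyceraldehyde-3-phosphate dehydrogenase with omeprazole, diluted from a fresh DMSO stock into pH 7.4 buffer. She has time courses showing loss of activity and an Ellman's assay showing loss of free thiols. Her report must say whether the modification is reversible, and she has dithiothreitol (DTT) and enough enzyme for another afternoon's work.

**1. Should she expect DTT to restore activity?**

She cannot assume so. Acid-activated omeprazole forms cleavable disulfides, but her drug never met acid. At neutral pH it can form adducts that resist reduction, probably thioethers between cysteine sulfur and benzimidazole carbon 2.

**2. How can she distinguish stopping the reaction from reversing it?**

She should add 5 mM DTT to separate aliquots at roughly 75%, 50% and 20% residual activity, following each beside a DTT-free reaction. A plateau means free drug was quenched. Only a rise shows reversal. She should also count thiols before and after 15 minutes with DTT, each time centrifuging, desalting and remeasuring protein. With Ellman's reagent in SDS and a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration).

**3. What may she conclude?**

Recovery of both measures suggests a disulfide, recovery of thiols alone suggests lasting structural damage, and recovery of neither suggests a reduction-resistant adduct. Evidence for the thioether is indirect, so she should repeat the reduction under denaturing conditions to test for a buried disulfide.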